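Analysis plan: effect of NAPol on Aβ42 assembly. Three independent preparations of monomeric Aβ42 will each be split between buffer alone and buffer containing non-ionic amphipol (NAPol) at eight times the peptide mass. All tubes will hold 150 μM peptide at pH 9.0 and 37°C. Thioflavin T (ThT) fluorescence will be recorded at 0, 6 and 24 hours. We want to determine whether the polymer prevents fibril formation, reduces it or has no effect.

Fibril presence will be decided by negative-stain electron microscopy, because this formulation yields abundant visible fibrils with little ThT signal. Whether that reflects blocked dye binding or less fibril mass is unsettled.

At 24 hours, aliquots diluted to 15 μM will be adsorbed to glow-discharged carbon grids (5 μL, one minute) and stained with 0.75% uranyl formate (one minute). We will examine several fields per tube. Fibrils in the NAPol arm will rule out complete prevention, regardless of fluorescence. Grid crowding will not be converted into mass.

For partial inhibition we will attempt pelleting, which is unvalidated for this mixture. We will proceed only if preformed fibrils sediment in NAPol and fresh monomer does not. At the control plateau, ThT corrected with matched blanks will be compared with pelleted peptide, calculated as total minus supernatant by HPLC.

Proportional decreases will be reported as reduced aggregation. If neither measure decreases, ThT will be retained. If fluorescence decreases clearly more, we will base all inhibition estimates on the dye-free values.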